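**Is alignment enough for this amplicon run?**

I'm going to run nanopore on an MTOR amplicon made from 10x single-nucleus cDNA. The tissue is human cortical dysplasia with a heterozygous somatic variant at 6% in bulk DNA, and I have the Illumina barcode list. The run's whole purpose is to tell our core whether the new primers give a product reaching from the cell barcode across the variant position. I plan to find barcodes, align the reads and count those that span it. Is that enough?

**Best answer**

Yes, that plan answers your question. The trouble with this kind of data comes when barcode-matched reads are turned into mutant or reference calls for individual nuclei. Those calls can give severalfold more MTOR mutants than bulk DNA would suggest. You are only asking how far a PCR product extends, and a read spans the position whichever base it reports there. No nucleus receives a genotype, so the 6% figure plays no part in your analysis.

Locate the adapter and cell barcode in each read, then align the cDNA portion to the human genome with a splice-aware aligner such as minimap2. Count reads that have a recognizable barcode, map to MTOR and cover the target coordinate with aligned sequence on both sides. Divide by the total number of reads to get the share with the intended structure.

Send the core that share, along with the read length distribution and a coverage plot. If the main product runs from the barcode through the target position, tell them the primers do the job.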